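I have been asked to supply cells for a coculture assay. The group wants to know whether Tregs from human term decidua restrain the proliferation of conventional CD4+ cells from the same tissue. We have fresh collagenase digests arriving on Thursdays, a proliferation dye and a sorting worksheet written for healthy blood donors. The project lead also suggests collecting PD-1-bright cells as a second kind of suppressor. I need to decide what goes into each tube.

Culture rules out FOXP3 staining, so everything rests on surface markers. The worksheet's CD127-low rule suits blood, but here it would leave me testing only some of the Tregs, because others express CD127. I'll order anti-CD26 and take CD25-high CD26-low cells, ignoring CD127.

My responders will be the whole CD25-low/intermediate population, with a margin below the Treg gate. I won't assume PD-1-bright cells are suppressors. Both lineages raise PD-1 in decidua, and the FOXP3-negative ones are probably effectors, though that rests on expression data. Removing them would bias my responders towards resting cells.

Not every lab sees the same benefit, so I'll pilot this on several donors. I'll surface-stain and fix leftover digest, then count FOXP3+ Helios+ cells. For both the CD26 and CD127 gates, I need the fraction of gated cells that are double-positive and the fraction of all double-positive CD4+ cells captured. I'll restain both sorted tubes too.

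Suppression by decidual cells sorted this way is unproven, so I'll include blood Tregs as a positive control.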